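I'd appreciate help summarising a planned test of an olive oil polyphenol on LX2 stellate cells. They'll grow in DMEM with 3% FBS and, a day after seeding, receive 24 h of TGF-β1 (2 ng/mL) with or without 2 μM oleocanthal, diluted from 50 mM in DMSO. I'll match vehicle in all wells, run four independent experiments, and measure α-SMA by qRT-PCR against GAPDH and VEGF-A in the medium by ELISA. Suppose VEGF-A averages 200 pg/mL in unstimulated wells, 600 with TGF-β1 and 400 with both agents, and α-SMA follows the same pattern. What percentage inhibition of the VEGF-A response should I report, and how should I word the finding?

Let's follow the VEGF-A, starting with the cells that make it. Could oleocanthal simply be killing them? We would need to lose about a third to turn 600 into 400 pg/mL. That is unlikely at 2 μM for 24 hours in serum, with toxicity generally expected at considerably higher concentrations and DMSO at only 0.004%. Also, α-SMA falls relative to GAPDH, which having fewer cells would not explain.

Next, some VEGF-A stays inside cells, binds matrix or is degraded before we collect the medium. Those losses occur in every well, and we have no particular reason to expect oleocanthal to increase them. At the ELISA, its aldehydes could conceivably modify the antigen, but serum proteins offer a vast excess of competing amines.

Finally, we subtract the baseline. TGF-β1 adds 400 pg/mL alone and 200 with oleocanthal, so we report (600 − 400)/(600 − 200) = 50% inhibition. The 33% figure describes the fall in total VEGF-A.

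We can write: "In LX2 cells, oleocanthal (2 μM, 24 h) inhibited the TGF-β1-induced increase in medium VEGF-A by 50% (unstimulated, 200; TGF-β1, 600; combined, 400 pg/mL; n = 4) and similarly attenuated α-SMA mRNA induction, consistent with reduced stellate cell activation."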